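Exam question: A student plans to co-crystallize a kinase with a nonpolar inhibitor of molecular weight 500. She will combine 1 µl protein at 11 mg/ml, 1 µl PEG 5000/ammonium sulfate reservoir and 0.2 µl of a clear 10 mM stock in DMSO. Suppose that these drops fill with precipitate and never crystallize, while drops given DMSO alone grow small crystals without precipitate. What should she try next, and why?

Model answer: Heavy precipitate ordinarily suggests too much protein or precipitant, but the solvent-only drops show that both are in a workable range.

The procedure also moves a solute between two very different liquids. Solubility belongs to a substance and its surroundings together, so a concentration easily reached in one liquid may be impossible in the other, even after dilution. Here the inhibitor starts at 10 × 0.2/2.2, or about 0.9 mM, in aqueous salt. The precipitate is likely to include inhibitor, and declaring the complex uncrystallizable would be premature.

A DMSO-soluble inhibitor can precipitate sufficiently in a PEG/salt drop to prevent crystal growth, and reformulating the stock can overcome this. She should try that ahead of lowering the dose, which risks poor occupancy. One starting point, neither optimized nor known to be general, is 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Dissolving 1 mg of dry inhibitor in 200 µl gives 10 mM, to be added at 0.2 µl per 2 µl drop. She should test it alongside DMSO, omitting protein to detect insoluble ligand and omitting ligand to detect intolerance of the vehicle, and verify binding in any crystals with an omit map.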